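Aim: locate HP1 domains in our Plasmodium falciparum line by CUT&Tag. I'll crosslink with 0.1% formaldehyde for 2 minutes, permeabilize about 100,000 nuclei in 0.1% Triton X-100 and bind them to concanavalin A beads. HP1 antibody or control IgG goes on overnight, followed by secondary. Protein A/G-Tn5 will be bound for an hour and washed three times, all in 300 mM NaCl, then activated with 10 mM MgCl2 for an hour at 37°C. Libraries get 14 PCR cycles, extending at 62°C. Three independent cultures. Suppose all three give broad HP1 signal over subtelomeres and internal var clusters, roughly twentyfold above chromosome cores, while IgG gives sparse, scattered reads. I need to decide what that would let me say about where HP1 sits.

I start from the fact that CUT&Tag was developed on mammalian chromatin, where DNA of around 40% GC is readily tagmented and amplified. P. falciparum is about 19% GC, with intergenic stretches nearer 10%, and its var genes and subtelomeres are comparatively GC-rich. So I have to ask whether Tn5 and PCR could favour exactly the regions where I expect HP1, whatever the antibody.

Some such bias is likely, but it would need to approach twentyfold across whole domains to explain this result. Extension at 62°C helps keep AT-rich templates from melting, and 14 cycles is moderate. Chromosome cores also contain plenty of coding sequence at roughly 24% GC, so composition alone should give a gene-by-gene ripple across the genome, which is quite different from broad blocks with low signal between them. My rough expectation is a bias of up to a few fold. The IgG library goes through the same enzyme and PCR and shows no such blocks. Its sparseness makes it a poor denominator for exact ratios, but it does show that little tagmentation happens without the specific antibody. The 300 mM salt also suppresses untargeted Tn5 binding, which would tend to favour open chromatin anyway.

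The method also relies on reads mapping uniquely, and var genes and subtelomeric repeats resemble one another and vary between lines. That could blur the assignment to individual paralogues, but it would not plausibly create whole domains, particularly if uniquely mapped reads support them and the reference matches the line.

I would conclude that HP1 occupies broad subtelomeric domains and the internal var clusters in this line, and is largely absent from the remaining chromosome cores, consistent with its known biology. I would report this as a population average for the stages sampled, and treat twentyfold as the assay's enrichment without equating it to an exact ratio of HP1 occupancy.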